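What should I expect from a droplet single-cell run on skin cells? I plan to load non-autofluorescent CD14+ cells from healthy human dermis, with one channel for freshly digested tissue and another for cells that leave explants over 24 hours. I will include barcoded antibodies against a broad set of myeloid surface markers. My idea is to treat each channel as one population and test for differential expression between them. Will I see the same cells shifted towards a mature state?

You may see a whole population go missing. The digest should contain CD1c+ dendritic-like and CD1c− macrophage-like cells, but the explant channel can consist almost wholly of the CD1c+ kind, with the rest still in the tissue. Testing channel against channel would then return subset markers that look like a maturation programme.

You don't need an extra sort, provided your data resolve the subsets. Make sure CD1c is among the antibodies, annotate the cells first, and by default test CD14+CD1c+ against CD14+CD1c+. Try counting dim cells as positive, since culture can reduce the marker somewhat. Leave the CD1c− cells in the dataset. Remember that matched cells still differ in how they were isolated and cultured.

Don't bank on the split, though. Reports from different labs are mixed, and retention has seldom been shown directly. Use flow cytometry on two or three donors to count each subset before culture, among emigrants (detach the adherent ones) and in the digested explants.

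If CD1c− cells stay behind, go with the CD1c+ contrast. If lots emerge, verify them with other markers and run one contrast per subset.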